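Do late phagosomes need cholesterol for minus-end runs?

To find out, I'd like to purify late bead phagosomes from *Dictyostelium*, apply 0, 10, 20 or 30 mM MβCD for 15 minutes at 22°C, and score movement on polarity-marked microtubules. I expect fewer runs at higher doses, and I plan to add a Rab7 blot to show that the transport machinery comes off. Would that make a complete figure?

You need to measure dynein too. Fewer phagosomes do move as the MβCD dose rises, but neither that nor a fading Rab7 band shows that the motor is gone. Extraction removes something like half the Rab7 and flotillin, while dynein loses its clustering and stays attached. That retention is known for mouse macrophage phagosomes, and experience isn't uniform across labs, so see whether it holds for your amoebae.

At every dose, blot equal phagosome counts for dynein and Rab7, using independent preparations and the same material that you film. Plot the proteins separately, because their ratio would rise even with constant dynein. Stain individual phagosomes to confirm which protein falls.

Also expose dynein-coated beads to the same doses. Normal speed and motile fraction rule out inhibition of basic motor movement, though they say nothing about membrane adaptors.

If dynein declines alongside Rab7, offer motor loss as a possible explanation for fewer runs. If it holds steady, plot it per phagosome and build the figure around its distribution and activity.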